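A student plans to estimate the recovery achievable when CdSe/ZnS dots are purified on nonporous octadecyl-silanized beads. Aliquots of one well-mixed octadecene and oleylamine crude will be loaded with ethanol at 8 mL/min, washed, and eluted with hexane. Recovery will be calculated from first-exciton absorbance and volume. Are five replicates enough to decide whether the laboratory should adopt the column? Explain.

Variation between syntheses can be dismissed, because all aliquots share one crude. More serious is that every replicate uses precipitation to drive a separation that works by wetting. If the phase that anchors a product is partly dissolved at the outset, each run loses product for the same reason, and averaging cannot remove the bias.

The anchor here is the oil on the beads. Ethanol diminishes it, and agglomerated dots do not adhere independently. Five runs, or fifty, would understate the achievable recovery and might lead the laboratory to reject a useful method.

The student should first switch to an immiscible loading solvent, so that the dot-bearing oil coats the beads. The column is conditioned and loaded with methanol, then washed with about 2 VE of it, VE being the volume needed to elute 99.5% of a dye pulse. Ethanol, which extracts more strongly, follows for only about 0.5 VE before elution. Five runs of this sequence are a reasonable first estimate of the scatter, and should average roughly 80% recovery.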